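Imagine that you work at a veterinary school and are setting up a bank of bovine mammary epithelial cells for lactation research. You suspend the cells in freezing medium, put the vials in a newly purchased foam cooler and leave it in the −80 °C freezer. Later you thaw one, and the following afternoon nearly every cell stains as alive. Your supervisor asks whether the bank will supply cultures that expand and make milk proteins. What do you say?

You say that you need a cooling curve and a few more days. The catalogue may promise one degree per minute, but nothing in that cooler regulates temperature. Another model carrying the same promise might take three times as long. And your stain tells you only whose membranes were intact that afternoon. Injured cells can pass it, then stop growing, secrete less and die later in the week.

The curve comes first. Fill a spare vial with your normal volume of freezing medium and insert a logging probe that works at minus eighty. Load the other positions just as you will for the bank, and seal the lid around the cable. Now rehearse everything, including any time in the fridge. Take a reading every one to five minutes until the trace levels off, and get about four traces.

Plot them. Every curve flattens toward the end, so take your slope between minus ten and minus forty. That is thirty degrees, divided by however many minutes it took. You want a result near one, each time. If you hit minus eighty within the hour, be suspicious. Swap a fast cooler, wrap it or give it more thermal mass, and record again. Once it behaves, write down the load, starting temperature and spot in the freezer, and stick to them. Your slowest trace sets the earliest time for moving vials to liquid nitrogen.

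Now freeze a small pilot, keeping some of that batch unfrozen. Give the thawed cells a day to recover, and examine both groups at 24 and 96 hours. Count dead and total cells, look at spreading, and assay a secreted product such as lactoferrin. If you ever embed them in gel, multiply density by measured volume, because a shrinking gel crowds cells together. You hope to see survival holding, numbers climbing and product building up, though perhaps less than in controls.

The evidence behind this warning is slim, comes from stem cells in hydrogel and does not isolate cooling rate. Your pilot tells you what holds for cow cells.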